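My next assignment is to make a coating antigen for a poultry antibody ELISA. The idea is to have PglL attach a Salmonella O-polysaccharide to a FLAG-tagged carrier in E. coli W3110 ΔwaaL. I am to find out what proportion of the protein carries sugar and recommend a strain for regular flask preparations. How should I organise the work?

I could easily treat the host as finished, since the ligase is gone and K-12 makes no O-antigen of its own. But it still has wbbH-wbbL. With PglL and Klebsiella O2, that block holds conversion near a tenth, whereas about nine tenths of the carrier is glycosylated without it. I have the same enzyme and host, but whether the benefit carries over to my sugar is an open question. Some combinations, such as PglB, Francisella O-antigen and CmeA, do well with only waaL removed. I shouldn't build anything before measuring.

First I'll induce the complete strain and a matched control lacking PglL. I'll run their whole-cell lysates side by side, probe for FLAG and choose an exposure with no saturated bands. The control will locate the unmodified carrier, and glycosylated protein should appear as a ladder above it.

Next I'll subtract background and divide the ladder signal by the sum of the ladder and the unmodified band. Merely seeing a ladder won't do, because a long exposure can make a small share look convincing. If most of the carrier is modified, I can stop there.

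If the share is small, I'll check with an O-specific antiserum that the cells really make the polysaccharide. Missing glycan would need fixing first. If it is present, I'll use lambda Red to delete the five genes from wbbH through wbbL and verify the junctions by PCR.

Then I'll grow parent and mutant together under identical conditions, in separate flasks, and measure both conversion and conjugate recovered per litre. Should both still convert poorly, I'll look first at how much glycan is available and how well PglL is expressed.

I'll book the blot now. A mostly glycosylated carrier means I recommend the present host, and poor conversion with glycan present means I test the knockout and recommend the better of the two.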